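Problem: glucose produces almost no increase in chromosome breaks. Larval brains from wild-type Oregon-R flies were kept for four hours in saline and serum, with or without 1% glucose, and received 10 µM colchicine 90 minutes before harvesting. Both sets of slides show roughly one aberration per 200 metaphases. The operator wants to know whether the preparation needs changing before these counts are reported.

These brains are wild type, so colchicine should remove their spindles even in glucose. Arrest falters when pyridoxal kinase mutant brains receive the sugar, leaving spindles in some 40% of mitoses. That combination calls for 1.7 mM tyrosine throughout incubation, which cuts the resistance about in half. No such mutant is involved here, and low breakage is expected for this genotype in either medium. Leave the preparation unchanged and report each brain's aberrations per 100 metaphases in the normal way.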